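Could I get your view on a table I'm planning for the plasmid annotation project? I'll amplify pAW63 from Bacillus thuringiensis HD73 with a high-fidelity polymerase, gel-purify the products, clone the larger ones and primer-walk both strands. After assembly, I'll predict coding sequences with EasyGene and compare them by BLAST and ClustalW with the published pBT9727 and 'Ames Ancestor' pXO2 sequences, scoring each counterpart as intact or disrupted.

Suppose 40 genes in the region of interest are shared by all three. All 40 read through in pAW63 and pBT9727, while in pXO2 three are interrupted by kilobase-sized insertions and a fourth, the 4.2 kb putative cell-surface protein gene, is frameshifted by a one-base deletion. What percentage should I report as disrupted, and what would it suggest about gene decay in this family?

The three sequences come from different workflows, so their errors need not cancel. In particular, a base dropped from the pXO2 reference would mimic a frameshift, however carefully pAW63 was sequenced. Ames Ancestor, though, is a finished, high-quality reference, making a real deletion considerably likelier than a miscall. Base-calling errors cannot explain the kilobase insertions, and even discounting the frameshift would only change the result from four genes to three, or 7.5%, with the same pattern. PCR errors in pAW63 would tend to break reading frames, and none is broken.

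Restricting the table to shared genes excludes any that were lost entirely. That defines the scope of the percentage without invalidating it.

Report 4 of 40 shared genes, or 10%, as disrupted in pXO2, comprising three insertions and one frameshift, against 0% in pAW63 and pBT9727. This suggests modest gene decay specific to the pXO2 lineage within an otherwise conserved region, consistent with relaxed selection on its functions. It does not indicate decay across the whole family.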